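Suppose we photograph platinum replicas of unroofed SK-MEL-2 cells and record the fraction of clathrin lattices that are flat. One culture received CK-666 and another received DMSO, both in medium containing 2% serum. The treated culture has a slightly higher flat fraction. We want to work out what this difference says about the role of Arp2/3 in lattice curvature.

Even 2% serum allows abundant branched actin to survive CK-666. To see the consequence, take a simplified model in which a fraction b of lattices touch branched networks. Let their probability of being flat be p, and that of the others be q. The observed flat fraction is F = bp + (1 − b)q.

If p and q stay fixed, subtraction gives:

F(drug) − F(vehicle) = [b(vehicle) − b(drug)] × (q − p).

A small difference can therefore mean either that branches matter little or that few were removed. Three requirements follow.

First, b(drug) must be small. Lower serum to 0.1% for about 18 hours, then give 200 µM CK-666 for 4 hours in 0.1% serum.

Second, the groups must share a baseline. Low serum itself raises F, so the vehicle culture needs identical starvation and matching DMSO.

Third, b must be measured, particularly since the serum effect is known only qualitatively. Count lattices with and without adjoining branched networks in the same micrographs. If b(drug) stays high, a weak response cannot show that Arp2/3 is dispensable.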